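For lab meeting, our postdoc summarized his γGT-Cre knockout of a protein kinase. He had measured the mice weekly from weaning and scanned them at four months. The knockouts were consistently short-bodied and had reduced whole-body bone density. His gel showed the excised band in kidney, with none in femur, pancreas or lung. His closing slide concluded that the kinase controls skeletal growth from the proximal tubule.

That conclusion is premature, because the femur does not represent the whole skeleton. γGT-Cre can delete in the spine despite a blank femur lane, and misshapen vertebrae could affect both measurements. He should run spine DNA separately from several knockouts, radiograph both genotypes for fused or wedged vertebrae, and look for curled tails from birth. Evidence across genes is sparse, so his own cross must decide the matter. If a spinal band appears, he should mark both measurements as potentially confounded and argue from unexcised limb bones and blood chemistry.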